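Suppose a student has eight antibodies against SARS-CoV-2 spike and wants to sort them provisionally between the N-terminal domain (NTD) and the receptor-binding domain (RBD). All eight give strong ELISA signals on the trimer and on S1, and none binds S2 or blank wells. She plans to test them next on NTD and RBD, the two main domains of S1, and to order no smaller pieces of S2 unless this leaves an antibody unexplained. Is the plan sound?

**What would a hasty reviewer get wrong?**

He might reject the plan on the grounds that screening subunits first loses NTD antibodies, and ask her to start over with more constructs and formats. That would spend antigen without recovering anything, because all eight antibodies are already going onto the NTD plate.

**When does a subunit screen lose such antibodies?**

It loses them when a negative S1 well is used to cancel the domain tests. An antibody can bind NTD and the trimer while missing S1, although this is so far known from a lone pair of commercial fragments. Here every antibody binds S1, so no such exclusion occurs. The S1 signal also accounts for the trimer binding, and working down from a positive subunit remains valid.

**What should she do next?**

She should titrate all eight on equimolar NTD and RBD, with S1 as a reference, blank wells and a known binder for each domain. A precise epitope claim would later need confirmation on the trimer. For provisional sorting, she should go ahead and group each antibody by the domain it binds.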